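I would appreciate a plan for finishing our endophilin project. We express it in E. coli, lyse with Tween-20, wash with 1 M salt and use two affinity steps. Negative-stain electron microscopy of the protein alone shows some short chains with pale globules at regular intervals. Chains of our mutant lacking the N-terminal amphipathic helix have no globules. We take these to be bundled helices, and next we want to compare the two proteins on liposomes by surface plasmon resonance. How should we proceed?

Negative stain outlines anything that excludes it, so lipid and protein can both look like pale globules. Your helix could have kept bacterial lipid through purification, since salt leaves hydrophobic binding intact and detergent lysis need not remove everything. That lipid would follow the helices' spacing and be absent from the mutant. Your images cannot establish whether this has happened, so give priority to analyzing both preparations chemically.

1. Review the micrographs for merged or variably sized globules. Compare their approximate volumes with the proposed bundle's, using 1.2 nm³ per kDa and remembering that staining can flatten particles.
2. Make chloroform and methanol extracts of each batch and of buffer alone. Identify any phosphatidylethanolamine, phosphatidylglycerol or cardiolipin by thin-layer chromatography or mass spectrometry. Look for Tween too, as it could form globules itself.
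3. Wash the organic phase to remove water-soluble phosphate, then assay its phosphorus. Correct for recovery using a sample spiked with known lipid, and find your detection limit with standards. Divide moles of phospholipid by moles of endophilin dimer to obtain the load, r.
4. Where you detect lipid, rinse the column-bound protein with CHAPS while it still has its tag. Dialyze out the CHAPS, measure r again and confirm that dimers and chains survive. You will have to validate this wash for endophilin.
5. Prepare fresh grids with and without lipid added back. Globules that stripping removes and lipid restores are very probably cargo. Uniform, bundle-sized globules in a sample that is negative by sensitive assays favor your interpretation.
6. Begin the resonance comparison when both proteins have similarly low loads, ideally fewer lipids than binding sites. Run unstripped wild type alongside them.

Preloaded helices might bind the liposomes less well, making the deletion seem milder than it is. This effect is only a possibility, and the unstripped sample will let you check it.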